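Dear colleague,

Macrophages treated with the flavonol galangin can give extra red light even after washing. When red fluorescence is being used to count parasites inside them, that light is scored as survivors, and the drug looks weaker than it is. Compound retained in the cells is probably responsible.

Something similar troubles people who judge a tryptophan's position in a protein from its fluorescence. Near pH 8, some proteins give overlapping emission, probably from ionized tyrosines, so a buried residue can appear exposed. In each case, settings believed to be selective admit a second emitter that an ordinary blank lacks.

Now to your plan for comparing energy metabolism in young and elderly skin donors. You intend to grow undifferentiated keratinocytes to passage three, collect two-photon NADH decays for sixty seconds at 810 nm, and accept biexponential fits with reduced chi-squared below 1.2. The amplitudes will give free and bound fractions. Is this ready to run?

You too are trusting a channel to contain one substance, and whatever else shines there will be counted under that name. Your equivalent of the retained drug is keratin, plentiful even in these cells. Like the protein's extra emission, it belongs to the specimen and cannot be washed out. It overlaps NADH in colour and location, and its lifetime of about 1.5 ns lets it pass as bound NADH while satisfying your fit criterion. You would overestimate binding, and might report an age difference in keratin as metabolic ageing.

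Please revise before starting. Excite at 720–750 nm and collect at 450–470 nm, because keratin intrudes sharply from about 780 nm. Step through 725–810 nm with your cells and fibroblasts, and stay below any climb toward 1.5 ns seen only in yours. Blot both age groups for keratin. Since shorter excitation leaves some interference, also try keratin 14 silencing, with a non-targeting control, before interpreting those amplitudes.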